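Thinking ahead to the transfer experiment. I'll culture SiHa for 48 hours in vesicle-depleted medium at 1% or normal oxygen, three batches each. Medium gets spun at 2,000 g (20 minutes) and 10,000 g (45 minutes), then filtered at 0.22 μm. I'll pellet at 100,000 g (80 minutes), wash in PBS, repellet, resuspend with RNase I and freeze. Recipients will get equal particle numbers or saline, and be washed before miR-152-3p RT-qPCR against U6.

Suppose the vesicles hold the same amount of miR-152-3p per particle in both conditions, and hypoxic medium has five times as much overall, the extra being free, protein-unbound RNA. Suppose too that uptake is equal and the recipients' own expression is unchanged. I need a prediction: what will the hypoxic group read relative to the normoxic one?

The prediction depends on whether the extra free miR-152-3p can reach the recipients. It will pass through the clearing spins and filter, but a naked RNA of about 7 kDa sediments far too slowly to pellet appreciably in 80 minutes at 100,000 g. It will travel mainly in residual liquid. If roughly 1% of the liquid remains after each spin, the two spins leave about one ten-thousandth. An excess starting at around four times the vesicular amount would need about 5% to survive to raise the dose by even 20%, hundreds of times that estimate.

Some RNA could adsorb to vesicle surfaces and escape the wash. However, it would generally remain accessible to RNase I, which cleaves single-stranded RNA without needing divalent ions. Protection by Argonaute or lipoproteins is the usual reason for extravesicular miRNA surviving such treatment, and the excess here is specified as protein-unbound. Any remaining naked RNA would also enter cells poorly, and the recipients are washed before extraction.

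Freezing with RNase still present could cost some genuine cargo if vesicles become leaky on thawing. That would reduce delivery in both groups, and would change their ratio only if hypoxic vesicles differed substantially in fragility, which nothing given suggests.

The hypoxic group should therefore read about the same as the normoxic group, with a fold change near 1 and a ΔΔCt near zero against U6. Equal particle numbers, equal cargo per particle and equal uptake deliver equal amounts onto the same endogenous background, while the fivefold difference in the medium is removed during preparation. Both groups may exceed saline by a similar margin, provided the delivered amount is appreciable relative to the recipients' own miR-152-3p.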